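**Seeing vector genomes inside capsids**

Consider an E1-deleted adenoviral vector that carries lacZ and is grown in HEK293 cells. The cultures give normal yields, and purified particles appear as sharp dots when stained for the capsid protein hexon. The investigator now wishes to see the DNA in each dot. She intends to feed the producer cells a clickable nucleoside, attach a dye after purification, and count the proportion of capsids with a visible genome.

The producer line dictates the label. Ethynyl-deoxycytidine (EdC), the customary choice, barely labels adenoviral DNA in HEK293 or HER911 cells despite active replication, so almost all particles would probably be dark. Supply 50 µM 5-vinyl-2′-deoxyuridine (VdU) instead, from 4 hours after infection until harvest. Stain fixed particles for 4 hours at 37°C with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS. Intercalation lets this probe react where conventional tetrazines fail. Verify labeling of replication compartments on producer-cell coverslips first, then count positive hexon dots against a threshold set by identically stained unlabeled particles.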